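Immunologists use surface markers to separate natural killer cells from T cells, discarding anything that bears the T cell protein CD3. But natural killer cells cultured with activated T cells acquire CD3 on contact, and are thrown out too. Identifying them by their own markers rescues them.

Botanists map gene activity with a red fluorescent protein directed to an internal membrane network. In roots, some escapes into neighbouring cells, which glow without making it. Only cells with a glowing network should be credited.

In both cases, a marker remains readable after parting from its source, so it records where that source's material has ended up.

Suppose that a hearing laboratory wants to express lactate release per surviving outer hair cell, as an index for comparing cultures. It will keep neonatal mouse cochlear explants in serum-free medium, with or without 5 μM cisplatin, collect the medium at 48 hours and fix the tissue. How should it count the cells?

The obvious choice is to stain each cell's crown of bristles, its bundle, with phalloidin. Here the bundle is the marker and the cell body its source. Unlike CD3 or the red protein, the bundle needn't travel: cisplatin can decapitate the cell and leave the bundle standing. In similar low-serum cultures at this dose and duration, that happens to roughly 7% of cells, against about 2% with gentamicin, for which bundles alone will do. The treated denominator would be too large, and the index too low.

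Add an antibody against myosin VIIa to reveal the bodies. Image from the surface downwards at matched positions, and inspect individual planes. In both groups, accept a bundle as an intact survivor only when it joins a body, and list bodies without bundles separately, since they may still be alive.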